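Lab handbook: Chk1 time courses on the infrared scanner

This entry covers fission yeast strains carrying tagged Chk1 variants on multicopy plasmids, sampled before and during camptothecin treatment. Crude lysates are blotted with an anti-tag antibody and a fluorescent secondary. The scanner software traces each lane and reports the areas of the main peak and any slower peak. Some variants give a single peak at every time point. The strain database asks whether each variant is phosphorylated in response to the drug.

1. Enter clear induced shifts as positive and single peaks as unresolved. A small phosphorylated fraction can escape the scanner even when wild type registers.
2. Immunoprecipitate unresolved variants from 10 mg of protein, with and without drug, to concentrate Chk1. Process wild type, S345A and vector alongside.
3. Blot for phospho-S345, which needs no shift, and separately for the tag, which measures recovery.
4. Count any repeatable induced phospho-band as positive. Enter "no detectable S345 phosphorylation" only with comparable recovery, responding wild type and blank negative controls, since failed preparations also give empty lanes.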